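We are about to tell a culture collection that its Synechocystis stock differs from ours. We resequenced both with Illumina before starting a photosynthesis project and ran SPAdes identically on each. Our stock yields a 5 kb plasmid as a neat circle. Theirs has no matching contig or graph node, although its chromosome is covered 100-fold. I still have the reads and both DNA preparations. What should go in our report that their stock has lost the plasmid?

A report sent now could blame the collection for a loss that happened inside your computer. SPAdes sometimes leaves no contig or node for a plasmid that the same reads can reconstruct. Cleaning of sequence with unusual coverage may be responsible, though that is unproven. Your own stock's neat circle and their deep chromosome coverage cannot exclude it.

Build the report on the reads. For each stock, align them after trimming to a reference holding the plasmid and that stock's contigs, keeping just one copy of the plasmid. Record the proportion of plasmid bases covered and the ratio of median plasmid depth to median chromosome depth. Your stock provides the positive comparison, and a known noncarrier should provide the negative.

If theirs is covered almost end to end at a comparable ratio, the plasmid is there, and plasmidSPAdes may recover it. A very low ratio could indicate contamination from your stock or carriage by few cells, so follow up with PCR on the sequenced preparation.

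If plasmid-specific regions are bare, write "not detected in the reads", and acknowledge that your own culturing, extraction or library preparation could be responsible.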